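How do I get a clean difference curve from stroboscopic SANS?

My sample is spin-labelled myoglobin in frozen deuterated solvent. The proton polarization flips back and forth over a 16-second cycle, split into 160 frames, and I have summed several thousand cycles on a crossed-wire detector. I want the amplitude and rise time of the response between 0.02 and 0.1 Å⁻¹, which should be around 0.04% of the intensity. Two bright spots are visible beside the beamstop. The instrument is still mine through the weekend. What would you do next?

Most people would divide each frame by those spots, subtract the cycle mean and fit what remains. That can produce a convincing curve with the wrong amplitude and rise time.

A crossed-wire detector's sensitivity can cycle with the frame sequence, on the order of 0.07% per pixel, though you need to establish your own detector's value. Neighbouring rows peak at different times, so broad scattering mostly averages out the effect while small spots retain it. Dividing by them introduces a false transmission change. Their modulation also bleeds along the wires into low Q, and neither mean subtraction nor extra cycles will remove it.

Spend the weekend on protein-free solvent, aiming for similar statistics. Keep the microwaves cycling and preserve the trigger, 160 frames, geometry and beamstop position. If you move the stop to block the spots, repeat the protein too.

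Without spot normalization, put the runs on a common scale and calculate, for each frame k:

D(Q,k) = [I(Q,k) − ⟨I(Q)⟩]protein − [I(Q,k) − ⟨I(Q)⟩]solvent.

The angle brackets denote cycle means. Fit D, skipping the solvent term only if it proves negligible beside your signal.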